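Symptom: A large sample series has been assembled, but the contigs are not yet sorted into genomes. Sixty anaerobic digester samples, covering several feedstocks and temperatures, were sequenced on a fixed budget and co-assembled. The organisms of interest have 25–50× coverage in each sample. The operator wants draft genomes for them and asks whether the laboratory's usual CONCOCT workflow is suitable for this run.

Diagnosis: A high sample count can cause trouble when the budget is divided so thinly that genomes receive only 1–2× per sample. CONCOCT takes logarithms after adding pseudocounts, and near zero the resulting profiles fit its Gaussian clusters poorly. That situation calls for fewer, deeper libraries or a multinomial model of read counts. Here the targets have at least 25× in every library, so their coverage is well measured. Proceed with the usual workflow and retain all sixty samples, since they supply useful abundance contrasts.

Procedure:

1. Remove contigs shorter than about 1 kb from the co-assembly.
2. Map each sample's reads to the assembly individually, then sort and index the alignments.
3. Cut long contigs into pieces of about 10 kb with CONCOCT's supplied script, saving the coordinates.
4. Build the coverage table with one row per piece and one column per sample. Summing the columns would erase the differences between feedstocks and temperatures.
5. Run CONCOCT on that table and the sequences of the pieces.
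6. Merge the assignments back onto the original contigs and export one sequence file per bin.
7. Estimate completeness and contamination from single-copy genes.
8. Where reference genomes exist, confirm that the contigs within each bin agree taxonomically.

Verification: Reports of how binners respond to depth and sample number are mixed, so judge this run by the last two steps. If a target bin is contaminated, inspect it for closely related strains or organisms whose abundances rise and fall together. Both can be difficult to separate even with ample reads. Poor bins from much rarer organisms are no reason to discard target genomes that pass these checks.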